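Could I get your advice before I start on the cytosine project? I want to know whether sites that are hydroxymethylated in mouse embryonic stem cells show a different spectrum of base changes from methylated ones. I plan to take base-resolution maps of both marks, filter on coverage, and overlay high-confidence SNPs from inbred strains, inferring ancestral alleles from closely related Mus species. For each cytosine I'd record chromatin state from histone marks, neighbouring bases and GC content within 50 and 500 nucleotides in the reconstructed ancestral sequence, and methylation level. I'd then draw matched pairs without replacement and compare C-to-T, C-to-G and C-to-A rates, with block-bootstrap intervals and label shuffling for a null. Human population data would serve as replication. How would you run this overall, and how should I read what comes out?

The main thing to weigh is that you measure marks in stem cells, whereas SNPs arise in the germline. Sites that switch state between the two will blur your classes. That mostly shrinks a real difference, so it limits what a null means more than it undermines a positive result.

I also considered whether ancestral sequence could distort the matching. Close Mus species differ at roughly a few percent of bases, and reconstruction errors are rarer still, so window GC content will barely move. Immediate neighbours matter more because CpGs decay quickly, but the ancestral context is the one in which the mutation arose, and both classes are treated alike.

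I would run it as planned. Keep CpGs that are ancestral and intact in the mapped cell line, orient changes to the modified strand, and require outgroups to agree. Match on total modification, remembering that ordinary bisulfite reads both marks together. Check covariate balance, shuffle labels within pairs, and report a rate ratio for each substitution. C-to-T will dominate, so the transversion intervals will be wider. A ratio that excludes one and recurs in humans, using human maps, supports a different substitution spectrum at hydroxymethylated sites, although it would not separate damage, repair and fixation as causes.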